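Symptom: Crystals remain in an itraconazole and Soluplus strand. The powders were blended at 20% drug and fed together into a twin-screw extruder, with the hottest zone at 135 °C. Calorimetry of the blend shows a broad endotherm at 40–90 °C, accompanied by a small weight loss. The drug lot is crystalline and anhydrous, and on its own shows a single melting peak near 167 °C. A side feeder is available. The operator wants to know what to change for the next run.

Diagnosis: Early water loss and a crystalline product can point to a problem with feeding order. That happens when the drug is a hydrate that becomes disordered on drying and recrystallizes before the polymer softens. The remedy in that case is to melt the carrier first, cool it, and add the hydrate just ahead of intensive kneading.

Here the drug is anhydrous and does nothing until it melts. The early endotherm is consistent with moisture leaving the polymer. There is no temporary disorder to exploit, and feeding these crystals into a cooled melt would only slow their dissolution. Keep the preblend and treat this as ordinary incomplete dissolution.

Corrective steps:

1. Measure the polymer's moisture content and dry it according to the supplier's guidance if necessary.
2. Sieve out drug agglomerates, blend thoroughly, and confirm that the main feeder delivers steadily.
3. Raise the mixing zones in steps of about 10 °C toward 170 °C. Measure the melt itself, because shear can make it hotter than the barrel.
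4. Make sure that the screw has a kneading section where the polymer is already fluid, and vent moisture downstream of it.
5. After each change, let the torque settle and the previous material clear before collecting a sample.
6. Examine several thin pieces of cooled strand by polarized light microscopy. Diffraction and calorimetry can both miss sparse crystals.
7. If crystals persist, strengthen the kneading or reduce the feed rate to lengthen residence time. If that fails, lower the drug loading.
8. Assay the first crystal-free product for drug content and degradation products.

Acceptance: Adopt the mildest settings that repeatedly give a strand with no visible crystals and acceptable purity. Then test dissolution and storage stability as usual. The side feeder is not needed for this correction.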